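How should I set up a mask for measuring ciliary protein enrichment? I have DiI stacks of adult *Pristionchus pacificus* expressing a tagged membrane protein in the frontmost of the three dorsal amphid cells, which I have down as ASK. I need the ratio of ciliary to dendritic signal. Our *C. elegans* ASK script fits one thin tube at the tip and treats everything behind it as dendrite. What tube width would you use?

Two species can show the same DiI pattern with different neurons supplying it. The dorsal row is ASK, ADL, ASI in *C. elegans*, but probably ADF, ASK, ADL in your worm. Your cell should therefore have two cilia arising from a bulb. A single tube could miss one cilium and count the bulb as dendrite, distorting both halves of your ratio.

Confirm the cell first. Locate ADL, whose axon alone stays out of the amphid commissure, joining the nerve ring laterally and splitting dorsally and ventrally. It is also the row's only DiO-positive member. Yours should sit two places ahead and express *Ppa-odr-7*.

Then make three masks: the dendrite shaft, a large irregular periciliary compartment about 14 µm behind the nose tip, and the two cilia extending forward into the channel. Set distances and widths from pilot images, allowing for bundled cilia that look single. Divide the background-subtracted ciliary mean by the background-subtracted shaft mean, and report the bulb separately.

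Write "putative ADF," because that name depends largely on the ending's shape.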